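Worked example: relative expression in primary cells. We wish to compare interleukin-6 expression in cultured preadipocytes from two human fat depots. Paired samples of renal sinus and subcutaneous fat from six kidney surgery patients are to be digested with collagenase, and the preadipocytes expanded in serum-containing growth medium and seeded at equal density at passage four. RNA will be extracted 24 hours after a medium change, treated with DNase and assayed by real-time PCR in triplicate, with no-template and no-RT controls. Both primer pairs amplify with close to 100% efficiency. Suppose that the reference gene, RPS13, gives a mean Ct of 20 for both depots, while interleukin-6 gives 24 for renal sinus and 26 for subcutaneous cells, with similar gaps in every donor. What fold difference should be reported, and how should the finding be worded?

I'll start with what the comparative Ct method relies on. It works most cleanly on uniform material, such as a cell line under two treatments, where amplification efficiencies match, the reference gene is stable and both samples contain the same kind of cell. The efficiencies are given, and RPS13 reads 20 in both depots, which supports its stability assuming equal RNA input. That leaves me asking whether these primary cultures are comparable populations.

Collagenase releases macrophages and endothelial cells along with preadipocytes, and renal sinus fat could well yield more of them. Could they explain the gap? They would have to supply three quarters of the interleukin-6 message in the renal sinus cultures. If they made up roughly 1% of the cells, each would need about 300 times the expression of a preadipocyte. In a fresh isolate I would take that seriously, but macrophages barely divide and are largely left behind at trypsinisation, while endothelial cells compete poorly without their own growth supplements. By passage four both should be scarce, and preadipocytes express interleukin-6 readily themselves. A similar gap in all six donors also fits poorly with chance carryover, so I don't think this changes the reading.

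The calculation is then straightforward. The ΔCt is 24 minus 20, or 4, for renal sinus and 26 minus 20, or 6, for subcutaneous cells. The ΔΔCt is −2, which gives a fourfold difference. I would write: "Interleukin-6 mRNA, normalised to RPS13, was approximately fourfold higher in cultured renal sinus preadipocytes than in paired subcutaneous preadipocytes at passage four, with similar differences in all six donors." That describes transcript levels in cultured cells, without making a claim about secreted protein or intact fat.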